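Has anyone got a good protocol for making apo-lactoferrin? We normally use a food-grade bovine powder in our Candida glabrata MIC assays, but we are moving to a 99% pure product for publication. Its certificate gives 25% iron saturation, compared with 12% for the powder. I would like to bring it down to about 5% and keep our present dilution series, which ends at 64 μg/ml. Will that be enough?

Dialyse against pH 3 citrate and then water, for one day each, but do not count on keeping that range. Intact lactoferrin can remain about 16 times less potent than fragment-rich powder even when it ends up with less iron. Highly antifungal fragments are the likely reason, and emptying binding sites does not supply them.

Find out what you have by running SDS-PAGE with 2 and 100 μg per lane, backed by MALDI-TOF. A normal loading can hide minor fragments.

Then make untreated, depleted and loaded versions of both products. For loading, add ferric nitrilotriacetate at two irons per protein and dialyse. Redetermine protein concentration, check iron by ICP-MS, and test the six samples side by side to 1,024 μg/ml. Differences within a product estimate what iron does, while differences between the depleted samples estimate what the source does. One dilution step settles nothing.

Your powder may survive dialysis yet lose activity with iron, and fragments could still be responsible. That explanation is only correlational, so assay size fractions before claiming it in print.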